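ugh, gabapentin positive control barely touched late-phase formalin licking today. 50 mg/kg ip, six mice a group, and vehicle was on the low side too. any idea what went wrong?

My best bet is a weak formalin response, which left little room to see a modest drug effect. Gabapentin at 50 mg/kg can be marginal in mice, and six per group easily misses a partial reduction.

Compare your vehicle animals with earlier runs, in 5 min bins:

- If both phases were low, suspect the formalin or its delivery, especially if paws barely swelled. Make it fresh, check that nobody confused percent formalin with percent formaldehyde, and inject 20 µl of 2.5% formalin with a 30G needle, looking for a bleb.
- If only the late phase was low, check the room and scoring window. Cool rooms blunt that phase, so aim for 24 to 25 °C, habituate for at least 30 min, and record for 60 min to catch a delayed peak.
- If vehicle was actually within your usual range, suspect dose or timing. Give fresh gabapentin at 100 mg/kg, 30 to 60 min before formalin, and check for sedation.

Before repeating everything, run three or four vehicle mice to confirm the late phase is back, then use 10 to 12 per group. If gabapentin still fails, morphine at 3 to 5 mg/kg subcutaneously will show whether the assay can detect analgesia. Treat any negative test compound results from today as inconclusive.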